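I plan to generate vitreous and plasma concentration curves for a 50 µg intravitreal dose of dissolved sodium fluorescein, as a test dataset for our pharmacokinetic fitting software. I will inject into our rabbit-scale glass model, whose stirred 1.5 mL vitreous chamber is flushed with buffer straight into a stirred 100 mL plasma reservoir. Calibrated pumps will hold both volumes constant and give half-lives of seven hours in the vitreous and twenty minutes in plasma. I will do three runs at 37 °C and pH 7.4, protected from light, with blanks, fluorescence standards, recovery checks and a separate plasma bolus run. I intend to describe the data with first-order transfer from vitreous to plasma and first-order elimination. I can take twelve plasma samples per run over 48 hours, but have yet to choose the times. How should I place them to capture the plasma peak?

The two half-lives give rate constants of 0.099 per hour out of the vitreous and 2.08 per hour out of plasma. Elimination is 21 times faster than input, so it will govern the rise, while the tail will follow the seven-hour vitreous half-life. The peak time is the natural log of 21 divided by the difference between the constants, or about 92 minutes. With 50 µg and a 100 mL reservoir, I expect roughly 20 ng/mL, staying within about five percent of that from one to two and a half hours.

In a real eye, diffusion through the gel could delay this, but both my chambers are stirred and one empties straight into the other. Nor is there albumin to alter the fluorescence or a liver to make a weakly fluorescent glucuronide. Fixed pH and temperature should keep brightness steady, darkness limits bleaching, and the recovery checks will reveal losses to surfaces. Plasma fluorescence should therefore track concentration.

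Could the dye absorb enough light to flatten the apparent peak? At about 54 nM in plasma, it is far too dilute. That only matters for the early vitreous samples, which start near 33 µg/mL and will need diluting into the range of the standards. At the other extreme, plasma should be about 2.3 ng/mL at 24 hours and 0.2 ng/mL at 48. My blanks and standards will show whether that last point is measurable, and the peak does not depend on it.

What remains is spacing. Sampling every four hours would miss the rise and peak entirely, while crowding around 92 minutes would measure nearly the same value repeatedly. Three points on the rise, four across the top and five down the tail should define both rates, with the bolus run independently identifying the fast one as elimination.

I am confident the simple model fits this apparatus. I will sample at 10, 20, 40, 60, 90 and 120 minutes, then at 3, 6, 12, 24, 32 and 48 hours, in all three runs.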